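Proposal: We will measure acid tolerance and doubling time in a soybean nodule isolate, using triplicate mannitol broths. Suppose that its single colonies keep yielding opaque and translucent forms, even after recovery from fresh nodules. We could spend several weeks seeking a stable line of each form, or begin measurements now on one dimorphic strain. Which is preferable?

Review: Beginning now assumes that whatever was picked singly is single. Close companions can pass through an isolation step together and leave one blended record. In blood-cell sequencing, wells sorted to hold one white cell often contain red-cell transcripts, probably from unnoticed passengers. Your colony is such a well, and its doubling time might chiefly reflect a fast-growing companion.

Take the first course. Two bacteria can resist separation by streaking, probably as clumps, and can share nodules, so the forms' return doesn't demonstrate dimorphism. Suspend a colony in buffer with sodium deoxycholate at a level both tolerate, and vortex at full speed for five minutes. Incubate dilution plates for at least a week. If the descendants breed true and have distinct DNA fingerprints, measure each line separately.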